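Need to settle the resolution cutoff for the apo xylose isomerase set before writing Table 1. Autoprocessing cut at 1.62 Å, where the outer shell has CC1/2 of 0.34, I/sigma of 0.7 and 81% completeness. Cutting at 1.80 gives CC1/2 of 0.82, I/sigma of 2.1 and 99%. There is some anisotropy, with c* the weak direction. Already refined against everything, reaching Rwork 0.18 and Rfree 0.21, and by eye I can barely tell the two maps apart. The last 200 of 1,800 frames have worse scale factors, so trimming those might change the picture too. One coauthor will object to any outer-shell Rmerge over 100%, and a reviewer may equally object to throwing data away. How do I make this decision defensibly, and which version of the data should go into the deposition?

Decide by paired refinement. I expect it will support keeping data to around 1.62 to 1.70 Å, and similar-looking maps are normal.

Settle the frames first by rescaling without the last 200. Drop them if outer-shell CC1/2 improves without appreciable loss of completeness, or if they show clear radiation damage. Worse scale factors alone are no reason to.

Then run PAIREF from 1.80 Å through 1.74, 1.68 and 1.62, keeping the same free flags. Since your model has seen everything, first perturb it and refine to convergence at 1.80. Accept each shell if Rfree, calculated over the same lower-resolution range for both models, falls or holds steady. Check directional CC1/2 too, and use STARANISO only if c* is much worse and the maps improve. The 81% completeness may just reflect detector corners, but check whether autoprocessing already applied an anisotropic cut.

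Deposit the data used in final refinement, plus unmerged intensities to 1.62 Å without anisotropic truncation. Make Table 1 match, reporting CC1/2, Rpim and directional limits, and state that paired refinement set the cutoff.

For your coauthor, Rmerge rises without limit as signal weakens and also grows with multiplicity, so it cannot define a cutoff (Karplus and Diederichs, Science, 2012). A footnote giving the statistics at 1.80 Å, where I/sigma is 2.1, should satisfy both camps.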